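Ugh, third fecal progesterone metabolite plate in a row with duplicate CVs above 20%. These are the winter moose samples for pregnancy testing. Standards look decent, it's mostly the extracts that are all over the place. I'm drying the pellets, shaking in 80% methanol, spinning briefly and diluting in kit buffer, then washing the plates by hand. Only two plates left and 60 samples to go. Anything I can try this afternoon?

My best bet is fecal fines carried over from that brief spin, since your clean standards behave. Respin the extracts at 10,000 g or more for 10 minutes (or 2,500 g for 20), move the upper supernatant to fresh tubes, and dilute from that. Bring everything to room temperature, vortex the dilutions well and pre-wet your tips.

Next, check where the bad duplicates sit on the curve. Outside roughly 20 to 80% binding, small absorbance differences become large concentration CVs. If the raw ODs agree, change the dilution. Also keep methanol below about 5% (at least 1:20), or lower if the kit specifies.

Washing or drift is less likely, but suspect it if the scatter worsens across the plate. Load within 10 minutes, wash with a multichannel, blot firmly and don't let wells dry.

This afternoon, if your strips are removable, run three troublesome extracts in duplicate as before, respun, and respun at a further fourfold dilution, plus zero and nonspecific binding wells. That fits in three strips. Sixty samples in duplicate and two curves need about 160 of the remaining 168 wells, so count your layout first.

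If scatter persists, rerun only samples near your pregnancy cutoff, in triplicate. Any already assayed with both wells clearly on one side can probably be called now.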